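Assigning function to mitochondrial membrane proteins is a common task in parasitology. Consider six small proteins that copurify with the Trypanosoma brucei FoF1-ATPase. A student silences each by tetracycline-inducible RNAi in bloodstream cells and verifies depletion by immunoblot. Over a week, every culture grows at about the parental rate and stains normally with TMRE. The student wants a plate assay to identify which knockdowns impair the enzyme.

The most informative drug target is the ADP/ATP carrier that feeds the enzyme. Surplus ATPase capacity conceals partial loss from growth and dye measurements, and direct inhibition with oligomycin typically separates depleted from normal cells by only about twofold. The carrier inhibitor carboxyatractyloside can separate them by one to nearly two orders of magnitude.

This expectation rests on few knockdowns, so begin by testing both compounds on parental cells and a known subunit knockdown. Judge them by shift relative to scatter. Carboxyatractyloside can be the better probe despite requiring millimolar doses.

After roughly four days of induction, expose induced and uninduced cells on a shared plate to nine or ten threefold dilutions, giving each its own untreated wells. Measure resazurin reduction and divide the uninduced EC50 by the induced EC50. Variation in parental log ratios sets the cutoff.

A positive result may also arise from defective ATP supply. Verify it with a carrier immunoblot, blue native analysis of FoF1 monomers and dimers, and safranin O measurement of ATP-driven polarization in permeabilized cells.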